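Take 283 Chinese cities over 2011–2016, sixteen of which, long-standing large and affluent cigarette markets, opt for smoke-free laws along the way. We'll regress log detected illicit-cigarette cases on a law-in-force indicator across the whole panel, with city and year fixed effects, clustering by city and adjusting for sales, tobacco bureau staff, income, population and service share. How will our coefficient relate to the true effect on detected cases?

An illicit cigarette has to reach a city, be intercepted and be recorded before it enters your outcome. Large, affluent markets will generate more cases, but stable proportional differences in supply and detection are absorbed by city effects on the log scale. Selection matters if those cities were also on different trajectories, for example through enforcement drives timed with adoption. Long-standing size alone does not establish that, though pre-adoption trends deserve a look.

Trade could also be diverted into comparison cities, but spread across 267 non-adopters it should barely shift their average. That large untreated pool also means the troublesome comparisons between early and late adopters get little weight.

Finally, a law could act through sales or bureau staffing, and adjusting for them removes that part of its effect. Any sales change is probably only a few percent, so I would expect a small difference, which you can check by dropping both covariates.

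Your coefficient should therefore approximate the average effect on log detected cases in the sixteen adopting cities, provided they would otherwise have followed parallel trends. Convert it with 100 × (exp(β) − 1), and use a wild cluster bootstrap given the few adopters. It will not separate changes in illicit trade from changes in detection.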